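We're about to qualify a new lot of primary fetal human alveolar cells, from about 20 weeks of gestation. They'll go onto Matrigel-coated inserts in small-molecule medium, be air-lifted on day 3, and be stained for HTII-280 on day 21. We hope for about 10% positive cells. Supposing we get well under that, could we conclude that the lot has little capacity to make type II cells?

You couldn't, because your test measures a capacity for expansion after withdrawing the conditions that favour it. Whenever a culture is pushed to mature while one of its populations is still growing, the final count reflects the timing of that push as well as the starting material.

By day 3 you will have little more than a sheet of type I-like cells. Type II cells collect on it over the following days, possibly because it provides a niche, and fewer do so in air. The 10% figure belongs to submerged cultures at days 7–14. Your result would err low, by an unknown margin, and you might reject a good lot.

Judge the lot on submerged inserts instead. Stain them on days 3, 7, 14 and 21, and calculate 100 × HTII-280+ cells / total nuclei. Record cells per area too, so that loss of other cells isn't read as expansion. Persistently low counts there would be grounds for doubting the lot. If it passes, give working cultures 7–14 days submerged to build the population, followed by 7–14 days in air to mature it.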